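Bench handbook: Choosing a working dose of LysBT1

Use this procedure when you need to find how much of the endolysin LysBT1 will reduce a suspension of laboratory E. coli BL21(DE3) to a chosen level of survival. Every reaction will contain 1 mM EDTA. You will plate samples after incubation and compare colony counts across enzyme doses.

1. Confirm that the endpoint is survival. EDTA misleads in surveys of binding, because the enzyme's tagged S-layer homology domain labels untreated BL21(DE3) but fails to label it in 10 mM EDTA. Such surveys need cells with and without EDTA. This procedure measures killing, so that pairing is unnecessary.

2. Wash exponential-phase cells and dispense equal portions with 1 mM EDTA. This concentration helps LysBT1 kill E. coli, whatever it does to surface labeling.

3. Add the enzyme doses, and give one portion enzyme buffer instead. That control accounts for any losses from EDTA and handling.

4. Incubate all tubes for the same time at the same temperature, then dilute and plate. Colony counts are essential, since labeling does not predict killing.

5. Convert the counts to colony-forming units per mL, and calculate log reduction as log10(control/treated). This expresses the killing attributable to added enzyme in this buffer.

6. Adopt the lowest dose that reliably meets your target, and keep the EDTA in the working recipe.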